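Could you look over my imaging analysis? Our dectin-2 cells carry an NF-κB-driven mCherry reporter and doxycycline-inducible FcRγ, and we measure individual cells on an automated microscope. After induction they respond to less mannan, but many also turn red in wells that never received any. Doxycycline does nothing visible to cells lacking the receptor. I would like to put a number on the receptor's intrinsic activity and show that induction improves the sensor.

That number would probably count recognition of the culture's own glycans as intrinsic activity, since extra FcRγ makes weak binding visible. Evidence across cell lines is thin, so test yours. Keep induced cells for 48 hours in 25 mM mannose, 25 mM galactose or normal medium, letting existing mCherry decline, then image after 16 hours of mock treatment. Dimming specific to mannose, with an unrelated pathway unaffected, supports recognition.

Induction can also lower EC50 while blurring doses together. Compare induced and uninduced cells by their maximum mutual information between dose and single-cell intensity.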